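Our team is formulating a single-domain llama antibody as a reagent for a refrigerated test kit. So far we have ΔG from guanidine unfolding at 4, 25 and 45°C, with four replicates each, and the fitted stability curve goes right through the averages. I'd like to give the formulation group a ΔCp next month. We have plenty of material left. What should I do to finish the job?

Your ΔG values arise from software dividing each signal between folded and unfolded protein, and it returns a number even when that two-state picture fails. ΔCp then comes from the bend across those numbers. With three temperatures and three adjustable parameters, a perfect match is automatic.

This could hide a cold plateau in apparent ΔG, which would make your ΔCp too low. The firm evidence comes from one protein, E. coli RNase H, so treat your 4°C result as untested.

Add replicated melts at 10, 16, 32 and 39°C using the exact kit antibody, equilibrating the cold ones overnight or longer. Fit 16°C and upward to ΔG = ΔHs + ΔCp[T − Ts − T ln(T/Ts)], with kelvin temperatures, Ts at peak stability and ΔHs the enthalpy at that point.

If the extrapolation accounts for 4 and 10°C within measurement and prediction uncertainty, include both. If they stray systematically, leave that range out and check that ΔCp stabilizes as you move the cutoff upward. Tell the formulators which range you used, and that a plateau would not prove better stability in the refrigerator.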